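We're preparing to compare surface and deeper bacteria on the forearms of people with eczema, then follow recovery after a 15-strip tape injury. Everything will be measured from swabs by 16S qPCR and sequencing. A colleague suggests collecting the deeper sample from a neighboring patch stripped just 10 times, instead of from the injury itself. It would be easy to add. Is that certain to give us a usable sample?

No, it isn't certain, although a separate patch is a good idea. Without one, you risk having no deep reference at all. On healthy upper buttock, about 15 strips can leave swabs without detectable bacterial DNA, and 10 is a workable shallower baseline. Even there the data are limited and laboratories report different outcomes. On forearms with eczema, your signal could run out earlier, run out later or persist.

Find out in three to five participants, using your intended tape and the same kind of skin you will study. Give separate patches 0, 5, 10, 15 and 30 strips, stopping early if the skin glistens or stripping isn't tolerated. Swab each once, and quantify 16S alongside unused swabs, unused tape and extraction blanks.

Keep an intact patch as the surface reference. If the fresh injury gives reliable signal, you can include it as another baseline. Set your deep baseline at the greatest depth that consistently beats the blanks, and only then fix the injury depth.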